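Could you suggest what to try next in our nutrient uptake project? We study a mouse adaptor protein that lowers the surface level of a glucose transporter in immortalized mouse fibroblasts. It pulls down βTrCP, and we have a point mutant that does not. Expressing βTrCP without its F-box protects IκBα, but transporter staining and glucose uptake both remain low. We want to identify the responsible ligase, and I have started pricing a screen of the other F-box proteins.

Hold off on the screen. Your construct can protect IκBα and still fail, at any dose you try, to rescue another protein that depends on βTrCP. Evidence for this is narrow and its cause is unsettled, so test your fibroblasts directly. Steps 3 and 4 matter most.

1. For each treatment and line, divide the readout without adaptor by the readout with it. One means no activity. Matched baselines matter because the construct itself can depress the signal.

2. Try MLN4924 and dominant-negative Cullin1. Rescue by both points to an SCF ligase, with βTrCP still a candidate.

3. Disrupt βTrCP1 and βTrCP2 together by CRISPR. They overlap in function, and knockdown can leave enough to work. Sequence every allele, subcloning mixed PCR products, rather than trusting antibodies. Losing βTrCP2 may impair growth. If early cuts give no clones, target the WD40 repeats, accepting that some activity could remain.

4. Stably put back each paralog on its own. This controls for clonal and off-target effects and reveals any preference. HIV-1 Vpu, for instance, mainly uses βTrCP2. If the ligase is required, your ratio should drop toward one in the knockout and rebound with the relevant paralog, possibly above the parental value.

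5. Run your point mutant beside the wild-type adaptor in all lines. Their difference should close in the knockout and reopen on add-back. Activity retained by both suggests an additional, ligase-independent route. If a gap persists, check whether the mutant has lost other partners, such as clathrin adaptors.

6. Include a known dependent target and an insensitive protein, and titrate the transporter, since abundance can alter apparent dependence. Measure staining and uptake alongside total protein, which can recover without function.

Order the screen if downregulation survives a verified double knockout that rescues the known target. If βTrCP proves necessary, direct ubiquitination of the transporter will still need its own test.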